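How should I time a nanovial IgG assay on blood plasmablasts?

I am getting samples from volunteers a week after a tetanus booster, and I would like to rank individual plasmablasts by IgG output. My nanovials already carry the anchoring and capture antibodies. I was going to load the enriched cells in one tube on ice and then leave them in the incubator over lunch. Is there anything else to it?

Best answer: Yes, the most important step comes before loading. Chilled plasmablasts still shed IgG, which sticks in surrounding nanovials for good and makes non-secretors appear positive. Spike the cells with roughly 25 µg/mL of unconjugated anti-IgG first, then load them cold without washing. Rinse it away on a strainer while everything is still cold, or it will compete with capture. Incubate for just half an hour at 37 °C, since saturated nanovials cannot rank cells. That concentration is only a first guess, so check that background falls relative to an unblocked tube.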